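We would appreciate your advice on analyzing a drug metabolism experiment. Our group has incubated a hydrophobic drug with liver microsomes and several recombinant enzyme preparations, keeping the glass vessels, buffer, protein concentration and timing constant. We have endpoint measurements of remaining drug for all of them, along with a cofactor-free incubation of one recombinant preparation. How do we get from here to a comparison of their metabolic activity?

Most people would subtract that single control from everything. Unfortunately, your matched conditions do not guarantee matched non-metabolic loss, which can differ among preparations by tens of percentage points. A borrowed control with high recovery can manufacture all the apparent metabolism, while one with low recovery can conceal real activity.

For every preparation lacking its own control or metabolite data, report percent recovered and describe the fraction metabolized as undetermined. Do not attach a best guess. Then repeat the work as follows.

Most importantly, run replicates of every enzyme source both with and without NADPH. Add a blank without microsomes, and check host activity using non-expressing host microsomes with NADPH.

Quantify drug at the start and at each sampling point, comparing it with what you added so that immediate losses show. Keep plastic contact low and extraction identical. Quenching with one volume of acetonitrile does not ensure full recovery.

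Within each source, percent depletion equals 100 × (parent without NADPH − parent with NADPH) / starting parent. This is a suitable readout when it clearly exceeds the loss in reproducible matched controls. If replicate scatter covers the difference, call it unresolved.

Where background or scatter is comparable to depletion, lead with products measured against authentic standards. Percent conversion equals 100 × summed background-corrected moles of metabolites / starting moles of parent. Treat this as a minimum, because products can adsorb or escape detection, and check whether your substrate already contains them.

Collect early samples and compare rates only while product accumulates linearly. Recombinant microsomes may stop hours before liver microsomes do.

Finally, see whether products approximately balance depletion. Describe a large gap as unexplained loss, and list measured concentrations beside nominal ones.

These recovery differences are thinly documented and their cause is uncertain, so no standard correction exists. Use a common control only after demonstrating equal recovery yourself.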